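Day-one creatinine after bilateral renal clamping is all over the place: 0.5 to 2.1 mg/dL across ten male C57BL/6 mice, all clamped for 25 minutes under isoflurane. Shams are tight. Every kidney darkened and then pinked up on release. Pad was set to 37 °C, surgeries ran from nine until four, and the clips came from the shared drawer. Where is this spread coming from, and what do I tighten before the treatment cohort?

My best bet is body temperature during ischemia, followed by the clips. A pad at 37 °C doesn't guarantee a mouse at 37 °C, and a degree or so changes injury substantially.

First plot creatinine against surgery order. A trend suggests warming equipment, operator drift or time of day, while random scatter leans toward clips. Then tighten these:

1. Use rectal feedback to hold 36.5 to 37 °C before and throughout clamping. Keep the kidneys tucked in and covered, and standardize recovery warming.
2. Reserve a new, matched pair of clips and clear the pedicle fat. A weak clip blocks the vein but lets arterial blood through, so the kidney still darkens. Time each side separately.
3. Operate in the same three-hour window each day, with consistent isoflurane and analgesia.
4. Give everyone 0.5 mL of warm subcutaneous saline at closure, and bleed 24 hours after each mouse's own reperfusion.
5. Measure creatinine enzymatically or by LC-MS, since Jaffe overreads in mice.

If you saved the kidneys, compare sides: lopsided necrosis implicates clips or placement.

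Pilot six mice, aiming for a CV around 25% or less. If temperature is steady and spread persists, confirm occlusion by laser Doppler and retitrate clamp time. Then randomize treatments within each day, with the surgeon blinded.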